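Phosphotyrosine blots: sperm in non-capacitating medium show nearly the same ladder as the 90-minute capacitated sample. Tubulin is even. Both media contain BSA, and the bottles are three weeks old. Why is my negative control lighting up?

Your control is probably partly capacitating. I'd consider these causes in order:

1. BSA promotes cholesterol efflux, especially effective if bicarbonate is present. Make the control without either, buffer with HEPES and keep it out of the CO₂ incubator, collection included.
2. Your positive may be weak, because stored bicarbonate medium loses CO₂ and drifts alkaline. Add fresh bicarbonate and BSA, and equilibrate to pH 7.4.
3. The ladder may be antibody background. Wash sperm in protein-free PBS before lysis and run a secondary-only strip.

To separate these, blot time-zero sperm beside 90-minute samples in old and fresh media. A control that brightens over time implicates the medium, while a ladder at zero suggests background or handling. Include 1 mM dibutyryl cAMP plus 100 µM IBMX as a positive. In mouse, constant hexokinase near 116 kDa is normal.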